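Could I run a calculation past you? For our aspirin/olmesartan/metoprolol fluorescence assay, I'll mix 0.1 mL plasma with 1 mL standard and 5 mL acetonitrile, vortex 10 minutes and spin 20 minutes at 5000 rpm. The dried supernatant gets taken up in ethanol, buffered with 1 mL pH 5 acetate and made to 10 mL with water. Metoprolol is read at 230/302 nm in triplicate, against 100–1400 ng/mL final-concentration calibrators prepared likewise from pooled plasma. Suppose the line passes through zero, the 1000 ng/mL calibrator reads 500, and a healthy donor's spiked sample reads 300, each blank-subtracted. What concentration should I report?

Let's put the line up first. We have 500 units for 1000 ng/mL and a zero intercept, so the slope is 0.5 units per ng/mL. That slope was measured in pooled plasma, and using it assumes that metoprolol fluoresces equally brightly in our donor's extract.

Could something surviving extraction change that? Plenty of plasma components absorb at 230 nm, and protein also emits near 302 nm. But we add fifty plasma volumes of acetonitrile, which removes most protein, and finish with the plasma diluted a hundredfold. Urate, for example, falls from roughly 300 µM to at most about 3 µM, contributing a few hundredths of an absorbance unit or less. To lose 10% of our signal through absorption, we would need about 0.09 more absorbance in the donor extract than in the pool. That is unlikely for a healthy donor, and micromolar solutes are too dilute for appreciable collisional quenching. Markedly uraemic, jaundiced or heavily medicated patients might differ, but here we have the same kind of material as the calibrators. Shared extraction losses are already in the slope, the solvent and pH match, and background has been subtracted.

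We also need to keep track of which volume the answer describes. Our calibrators are expressed as final concentrations, so the line gives the concentration in the 10 mL solution. Dividing 300 by 0.5 gives 600 ng/mL, comfortably inside the calibrated range.

So we report 600 ng/mL metoprolol in the final assay solution, with no further recovery correction. That corresponds to 6 µg in the preparation, which we can compare with the amount spiked. If the result must be expressed per original 0.1 mL of plasma, it is 60 µg/mL, labelled as a spiked plasma-equivalent concentration.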